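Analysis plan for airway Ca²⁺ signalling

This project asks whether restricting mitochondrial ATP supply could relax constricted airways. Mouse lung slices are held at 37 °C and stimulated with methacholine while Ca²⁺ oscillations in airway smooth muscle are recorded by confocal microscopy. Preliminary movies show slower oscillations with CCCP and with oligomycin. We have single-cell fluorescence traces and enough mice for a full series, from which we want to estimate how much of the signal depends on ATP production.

The notable detail is that oligomycin, the intended control, is inhibitory by itself. A blocked synthase leaves the respiratory chain reduced and prone to making reactive oxygen species (ROS). These can suppress oscillations that depend on IP₃ receptors, as airway oscillations do. Counting the whole response as ATP dependence could therefore inflate our estimate.

The primary analysis will measure how much inhibition a mitochondrial antioxidant removes. Slices will receive vehicle, CCCP at 1 µM, or oligomycin at 1 µM for 20 minutes, in the presence or absence of 10 µM MitoTEMPO. Every airway will be filmed before and after exposure.

We will fit an asymmetric least squares baseline to each F/F₀ trace and divide it out to obtain spike frequency and amplitude. The slow plateau will be reported separately, since its preservation argues against diminished Ca²⁺ entry. Inhibition, defined as 1 − after/before, will be averaged per mouse and contrasted directly between antioxidant conditions. We will use Welch's test for separate mice, or a paired test if each mouse supplies both conditions.

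Companion slices will report total ROS and superoxide, because the latter alone can overlook an increase. Pyocyanin and N-acetylcysteine will serve as positive and negative controls. TMRE must show depolarization with CCCP only. Where feasible, we will uncage IP₃ to see whether release withstands oligomycin but falls after CCCP is added.

Relief restricted to oligomycin will be read as a ROS contribution, with CCCP probably acting through depolarization. Relief of both will point to a possible common oxidative cause. Unrelieved inhibition will be assigned to ATP only if ROS were controlled and measured ATP fell. If oligomycin proves inactive in the full series, combined treatment will test whether CCCP consumes ATP through synthase reversal.

The supporting evidence is sparse, comes from room-temperature arteries, and is inconsistent across laboratories. ATP may really be limiting in warm airways, so the analyst must establish the degree of rescue in these slices.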